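Check both superoxide and H2O2 after potassium iodide treatment

In plant work on reactive oxygen species (ROS), potassium iodide (KI) is commonly treated as a selective H2O2 scavenger. Confirming that H2O2 fell and attributing the phenotype to that loss alone is unsafe, because the superoxide signal can change too. In mature Arabidopsis petals, repeated KI treatment raises the dihydroethidium (DHE) superoxide signal, an observation resting on unquantified images with one dye. Results differ between labs, however: KI lowers nitroblue tetrazolium (NBT) superoxide staining in ROS-overproducing mutant or pathogen-exposed Arabidopsis roots. The reason for the difference is unknown.

Stain for both species alongside mock controls. One extra stain reveals changes that H2O2 staining alone misses. Use separate samples in 50 mM PBS, pH 7.4. For superoxide, incubate in 40 µM DHE for 30 minutes, then image with excitation at 514 nm and emission at 520–600 nm. For H2O2, incubate in 10 µM CM-H2DCFDA for 30 minutes, wash three times in PBS, and image with excitation at 488 nm and emission at 500–570 nm. Measure matching epidermal regions in ImageJ and compare each signal with mock. Both dyes are relative indicators of oxidation, and neither is fully specific.

One possible explanation for the petal response is that H2O2 normally restrains superoxide production. Alternatively, days of KI exposure may stress the tissue or alter DHE uptake or oxidation. Staining for both species is useful under either feedback or stress, but a dye artifact would be misread as superoxide.

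Check the direction in your own tissue by staining mock and KI samples from several plants at your dose and schedule, with fixed imaging settings. If DHE rises or falls, confirm with NBT and report both ROS changes; if only the H2O2 signal falls, H2O2 loss is a more plausible cause, to be confirmed with a second scavenger.

The DHE rise is known only in stage 14 wild-type Col-0 petal epidermis after five daily doses of 1 mM KI starting at stage 7. Repeated KI also widens conical cell tips and reduces microtubule alignment in Arabidopsis petals, but staining does not show which ROS change drives these effects. For petals of other ages, genotypes or species, and for single doses, other concentrations or other H2O2 scavengers, assume neither that superoxide rises nor that it stays unchanged.

By default, stain for both superoxide and H2O2 in every KI experiment, and do not attribute the phenotype to H2O2 loss alone.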